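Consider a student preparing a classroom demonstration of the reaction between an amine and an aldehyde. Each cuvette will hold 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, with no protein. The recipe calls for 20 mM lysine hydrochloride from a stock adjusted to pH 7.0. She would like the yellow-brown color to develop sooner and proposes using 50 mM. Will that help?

It will. Raising a reactant's concentration is the ordinary way to hasten a reaction, and it works over the interval she has chosen.

The rule needs care with this reagent because lysine hydrochloride delivers salt along with the amine, and the salt slows color formation. In this protein-free mixture, speed rises with dose to a maximum near 50 mM and then declines, until 200 mM is slower even than 20 mM. Doses of 100–200 mM still arrive at nearly the same color after a day, which conceals their slow start from anyone inspecting only the finished tubes.

The deciding detail is where her change begins and ends. Going from 20 to 50 mM climbs toward the maximum without passing it. Her buffer, pH, temperature and glutaraldehyde level are also those for which this behavior is known, so she has no need to search for a dose.

She can tell the class to expect about three quarters of the full color after half an hour, and should prepare the cuvettes with 50 mM as proposed.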